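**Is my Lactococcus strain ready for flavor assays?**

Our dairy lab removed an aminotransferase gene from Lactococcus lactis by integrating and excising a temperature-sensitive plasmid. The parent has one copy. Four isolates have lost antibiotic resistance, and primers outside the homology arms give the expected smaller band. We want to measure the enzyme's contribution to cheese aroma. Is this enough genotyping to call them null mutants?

**Best answer**

A flanking PCR describes only the DNA between its primers. Your band shows that the gene has left its usual position, and sensitivity shows that the resistance marker is gone. Calling a strain null is a claim about the whole genome.

In Bacillus subtilis, clones made by integration and excision have been seen to carry the target at a new location despite having a single-copy parent. That observation gives no rate and may not extend to Lactococcus, but you can check your isolates in an afternoon. A surviving copy, if expressed, could make the enzyme look irrelevant to aroma.

Choose two primers entirely within the stretch you removed, in regions that other aminotransferase genes do not share. Run them on each purified isolate, the parent and a water blank. Also amplify a housekeeping gene from each DNA preparation, so that poor template cannot pass for absence.

Proceed if only the parent gives the internal band, every preparation gives the housekeeping band, and a backbone PCR confirms plasmid loss. Restreak any positive isolate, extract fresh DNA and drop it if the band persists.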